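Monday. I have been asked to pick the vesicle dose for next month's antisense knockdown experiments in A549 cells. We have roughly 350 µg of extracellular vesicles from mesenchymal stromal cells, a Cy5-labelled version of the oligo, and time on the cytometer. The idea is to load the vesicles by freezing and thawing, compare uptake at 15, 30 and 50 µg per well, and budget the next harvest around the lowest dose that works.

My instinct is to pellet away unloaded oligo, but one ultracentrifugation of around 15 µg can erase almost all vesicle-associated signal. I could end up budgeting around centrifuge losses. I will therefore keep the free oligo in and measure its contribution.

1. I will combine each vesicle dose with 1 nmol of oligo in 20 µL of Opti-MEM. The small volume matters because loading rises with concentration up to this 50 µM.
2. I will run three cycles of freezing in liquid nitrogen, holding at −80 °C for 10 minutes, thawing at 25 °C, and shaking at 700 rpm for 10 minutes.
3. Each whole mixture, unspun and unwashed, goes onto about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum.
4. Control wells get the same buffer and 1 nmol of oligo without vesicles, also giving 4 µM. I match the input because most oligo probably remains free. I also need untreated cells and a lipofection positive control.
5. After 4 hours, I will wash the cells and run flow cytometry.
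6. For each dose, I will subtract free-oligo fluorescence from fluorescence with vesicles, and report the percentage of positive cells too.

To confirm loading, I will capture a parallel prep on 4 µm aldehyde/sulfate latex beads, wash at low speed, and check that oligo alone leaves them dark. Evidence for the spin loss comes from one laboratory, so I can test it by comparing beads before and after cleanup. A vesicle marker stain would help distinguish lost vesicles from released cargo.

Even 50 µg may give only modest uptake, and an excess proves neither encapsulation nor cytosolic delivery, so knockdown needs its own test. If free oligo enters readily, or we need the actual loaded dose, I must scale up, purify and verify recovery.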